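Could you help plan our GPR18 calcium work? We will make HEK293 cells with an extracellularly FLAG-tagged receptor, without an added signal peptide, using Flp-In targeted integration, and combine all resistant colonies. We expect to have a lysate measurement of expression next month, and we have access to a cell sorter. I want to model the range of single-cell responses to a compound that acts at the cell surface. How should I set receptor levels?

Measure them cell by cell. In HEK293 Flp-In pools, GPR18 abundance differs widely and is undetectable in some cells, so one lysate value would hide variation your model needs.

1. Stain chilled live cells for FLAG and run flow cytometry, using untransfected parental cells to set the threshold. Stain permeabilised samples too, because GPR18 can be mostly intracellular.

2. If surface staining is all near background, improve detection before modelling. If it forms one tight positive peak, use the average.

3. If it is broad or includes negatives, start by trying the measured distribution. Subtract background, replace values below zero with zero, and resample the surface intensities, scaled to a mean of one. Use relative units, as GPR18 lacks an established, validated binding ligand.

4. Sorting the brightest 10% after live staining is workable, though the degree and duration of any narrowing are uncertain, and you would need to remeasure the mean and distribution. Without a signal peptide, surface GPR18 stays low even after sorting. For your construct, begin with the unsorted pool and its measured surface levels.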